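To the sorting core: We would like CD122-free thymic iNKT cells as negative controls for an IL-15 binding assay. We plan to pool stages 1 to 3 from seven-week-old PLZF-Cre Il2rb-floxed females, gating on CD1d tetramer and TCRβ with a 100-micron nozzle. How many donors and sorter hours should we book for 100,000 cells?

Your yield estimate would count every cell in a treated population as successfully altered. When some are missed, they keep their original behaviour and dilute the contrast. Transfection has a similar accounting problem: cells given several premixed plasmids often express only some, for unknown reasons, so one marker overcounts the fully equipped cells.

Here the donor's genotype is vouching for each cell. Your negative control could bind IL-15 through real receptors, leading you to subtract specific binding as background.

PLZF-Cre rarely deletes Il2rb at stage 0, deletion is still incomplete at stage 3, and even deleted cells retain some surface CD122. This is probably why these mice have normal iNKT numbers, unlike germline knockouts. Please book a pilot first. We will sort each stage for genotyping and measure CD122 against stage-matched controls, subtracting background from both. Donors and hours should follow from the number of cells that actually lack the protein. If too few do, use germline knockouts at four to six weeks, allowing for their much smaller yield.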